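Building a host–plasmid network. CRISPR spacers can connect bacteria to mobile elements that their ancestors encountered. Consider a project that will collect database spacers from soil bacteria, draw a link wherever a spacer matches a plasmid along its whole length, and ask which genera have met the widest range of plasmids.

Every link depends on correct spacer boundaries. Repeat bases left on spacers can defeat whole-length matching and make a host appear isolated. CRISPRCasdb misassigns about eight such bases throughout one Leptospira array cluster, and the prevalence elsewhere is unknown. For each repeat family, therefore, arrange distinct spacers in one direction and align them at either end. Leave variable ends alone, but restore any nearly invariant terminal block to the adjoining repeat. This step is justified by completing the repeat, its effect on search success being untested. Draw the network from the checked spacers.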